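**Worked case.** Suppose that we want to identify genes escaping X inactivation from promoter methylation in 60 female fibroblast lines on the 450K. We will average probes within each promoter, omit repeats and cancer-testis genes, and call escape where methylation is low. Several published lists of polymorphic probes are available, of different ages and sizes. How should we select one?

Cancer-testis promoters, typically methylated whatever their inactivation status, would be the familiar concern, but they are already omitted. The remaining difficulty is that we are choosing a general-purpose tool for a narrow territory. Absence from a list may mean either "acceptable" or "never assessed", and the list's length does not distinguish them.

Here a long list could leave X untouched. The extensive Chen 2013 polymorphic list names no X or Y probe, although its cross-reactive counterpart includes both. The reference version is the probable explanation, though lists also define polymorphism differently. In a promoter with few probes, one retained variant could shift the average and suggest that escape differs between donors.

We therefore select on X coverage itself. Merge every candidate with the manifest, count distinct probes on each chromosome, and reject any polymorphism list with none on X. Among the rest, prefer a recent one that considers the last five bases and extension site. Expect about 150–180 X probes at minor allele frequencies above 1%, and remove them before averaging promoters.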